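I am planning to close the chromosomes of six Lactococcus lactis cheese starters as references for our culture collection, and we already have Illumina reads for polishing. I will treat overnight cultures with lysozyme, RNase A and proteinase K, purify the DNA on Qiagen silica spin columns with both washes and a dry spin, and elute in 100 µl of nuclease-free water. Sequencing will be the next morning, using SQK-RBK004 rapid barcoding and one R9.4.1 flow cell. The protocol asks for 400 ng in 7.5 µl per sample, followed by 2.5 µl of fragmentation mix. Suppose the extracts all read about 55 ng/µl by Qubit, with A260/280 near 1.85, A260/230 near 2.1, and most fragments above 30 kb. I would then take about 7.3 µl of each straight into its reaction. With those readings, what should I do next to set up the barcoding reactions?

At 55 ng/µl, 7.3 µl gives you just over 400 ng, so the required input fits within the allowed volume. Because that figure comes from Qubit, residual RNA or free nucleotides are unlikely to have inflated it as they might an absorbance estimate. You have little room to add more, but a few percent either way will not matter, and concentrating the extracts would risk losing DNA for no useful gain.

Nearly three quarters of each reaction will be your eluate, so anything inhibiting the transposase would arrive barely diluted. The likely candidates from a silica column are guanidine salts and ethanol. An A260/230 near 2.1 argues against substantial contamination by absorbing salts or organics, and the A260/280 is also as it should be. Those ratios say little about ethanol, but your dry spin addresses that. Eluting in water also avoids adding EDTA, and one night in the fridge is too short for the lack of buffer to be a serious concern.

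Will the reads be long enough to close the chromosomes? The transposase cuts the DNA, so they will be shorter than your starting fragments. With most material above 30 kb, you should nevertheless get many reads spanning the insertion sequences and roughly 5 to 6 kb ribosomal operons of Lactococcus. Six chromosomes total about 15 Mb, so even 1.5 Gb would give around hundredfold average coverage, leaving room for plasmids and uneven barcodes. A long duplicated prophage could still resist assembly, but nothing here points to one.

Go ahead with the extracts as they are. Mix each gently, take 7.3 µl, make it up to 7.5 µl with nuclease-free water, and add 2.5 µl of a different barcoded fragmentation mix to each tube. Incubate for one minute at 30°C and one minute at 80°C, cool on ice, and continue with pooling and adapter attachment according to the protocol. I am confident that this input is suitable, and reasonably hopeful that all six chromosomes will close.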